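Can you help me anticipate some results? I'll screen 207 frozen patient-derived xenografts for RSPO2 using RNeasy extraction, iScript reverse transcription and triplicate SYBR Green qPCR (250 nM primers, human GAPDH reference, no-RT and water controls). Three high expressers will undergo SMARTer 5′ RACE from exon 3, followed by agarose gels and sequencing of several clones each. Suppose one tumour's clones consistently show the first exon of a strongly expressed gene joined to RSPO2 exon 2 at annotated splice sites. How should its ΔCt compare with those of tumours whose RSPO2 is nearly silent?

Its ΔCt, calculated as Ct(RSPO2) minus Ct(GAPDH), should be much lower than those of the nearly silent tumours. As a rough illustration, it might be 3 to 8, compared with 15 or more. Each cycle represents about a twofold difference at good amplification efficiency, so a ten-cycle gap would mean roughly a thousandfold more RSPO2 transcript. Where a silent tumour gives no reliable Ct, report the difference as a lower bound.

The structure you describe points to a promoter swap. The partner's first exon comes with its active promoter, which now drives transcription through RSPO2 from exon 2 onwards. Your qPCR counts those transcripts through the retained RSPO2 exons, so the signal crosses threshold earlier while GAPDH stays broadly similar. This also explains why the tumour appeared among your three high expressers. Because the RSPO2 start codon lies in exon 2, the fusion can retain the whole coding sequence.

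Reverse transcriptase and PCR can occasionally join unrelated molecules, so it is reasonable to ask whether the fusion arose in the tube. Such chimeras usually have varied junctions at short stretches of shared sequence. They would be very unlikely to dominate the clones with one junction falling exactly at annotated donor and acceptor sites, which is what cellular splicing produces. Nor could the RACE reaction have inflated the expression measurement, since the qPCR uses separately prepared iScript cDNA. Ordinary variation in reverse transcription or amplification might shift ΔCt by a cycle or so, far short of the expected gap.

Expect this tumour to sit at the low end of your ΔCt distribution, with RSPO2 expression roughly hundreds to thousands of times that of the nearly silent group.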